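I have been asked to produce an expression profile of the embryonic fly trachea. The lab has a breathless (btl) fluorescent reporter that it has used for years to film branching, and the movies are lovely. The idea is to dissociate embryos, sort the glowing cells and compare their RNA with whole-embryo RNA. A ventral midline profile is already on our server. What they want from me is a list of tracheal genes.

What will actually land in my tube? In movies I recognise branches by shape, but the sorter takes anything bright enough. Besides trachea and midline, a direct btl reporter labels amnioserosa, lateral ectoderm and endoderm. Subtracting our midline profile would leave those three behind, and I should expect only about twofold enrichment of trachealess.

So the label comes first. I need another enhancer, or two labels that overlap only in trachea, and either choice needs validating. I will image whole embryos at high gain at every collection stage and list everything that glows. Then I will try several gates, measuring sorted-to-embryo qPCR ratios for markers of trachea, each other labelled tissue and an unlabelled tissue.

If the unlabelled marker lingers, tighter gating may reduce carryover. If an off-target marker rises as much as the tracheal one, I should change labels. I cannot assume how much of a weak result comes from label, gate or measurement. Should enrichment stay modest, I will call the cells reporter-positive and stain for each candidate.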